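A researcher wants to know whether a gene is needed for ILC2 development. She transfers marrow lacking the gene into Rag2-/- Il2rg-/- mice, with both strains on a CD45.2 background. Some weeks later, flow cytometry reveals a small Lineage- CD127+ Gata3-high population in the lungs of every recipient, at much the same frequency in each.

**Question 1. Has she shown that ILC2s develop without the gene?**

She has not. The hosts themselves can carry a few immature lung cells with this phenotype, and the shared allele conceals their source. They could make up her entire population and mask a complete block. Agreement between animals does not help, because background can be equally reproducible.

**Question 2. How should she repeat the experiment?**

Above all, she should require ST2 and CD25, which the residual cells lack, within the Lineage- CD127+ Gata3-high RORγt- gate. Laboratories differ on whether this background appears, so she must stain her own untransplanted hosts alongside wild-type and mutant recipients, all conditioned alike. She should compare numbers as well as percentages and verify engraftment through B or T cells.

**Question 3. Which outcome would support donor-derived ILC2s?**

The final gate must be nearly vacant without a transplant, well populated with wild-type marrow, and clearly above background with mutant marrow. Gata3-high cells missing the two markers remain inconclusive until a donor label or genotyping separates host cells from arrested or altered donor cells.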